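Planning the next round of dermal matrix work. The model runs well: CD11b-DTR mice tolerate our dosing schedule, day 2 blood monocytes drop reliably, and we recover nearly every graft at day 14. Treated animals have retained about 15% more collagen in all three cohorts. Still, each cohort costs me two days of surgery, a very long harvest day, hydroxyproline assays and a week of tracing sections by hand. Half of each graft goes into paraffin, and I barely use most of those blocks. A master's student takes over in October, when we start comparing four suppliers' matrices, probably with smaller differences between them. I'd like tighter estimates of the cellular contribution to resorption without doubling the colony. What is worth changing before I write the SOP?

I'd implant all four matrices in each mouse, rotating dorsal positions, so supplier comparisons shed the variation between animals. Pilot the spacing first, and use two per mouse in balanced pairs if four won't fit.

- Stain your spare blocks for F4/80, since day 2 blood counts don't establish graft depletion through day 14. Remaining cells may keep resorbing collagen, so report the 15% as the effect of depletion, which could understate the cellular contribution.
- Then digest most grafts whole for hydroxyproline, reserving a preassigned subset for histology. This removes halving error and most tracing.
- Weigh grafts beforehand and assay unimplanted pieces from each lot to estimate starting collagen. Pieces incubated in buffer estimate cell-free loss.
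- Replace tracing with a QuPath classifier validated against your existing outlines.

Have the student practise before October, and use your three cohorts' variance to power the supplier by depletion interaction, accounting for mouse.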